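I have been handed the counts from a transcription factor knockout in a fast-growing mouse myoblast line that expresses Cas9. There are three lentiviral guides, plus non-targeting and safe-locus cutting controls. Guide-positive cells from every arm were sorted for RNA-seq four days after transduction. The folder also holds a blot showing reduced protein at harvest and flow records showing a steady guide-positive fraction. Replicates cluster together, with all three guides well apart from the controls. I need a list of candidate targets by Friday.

Could I be looking at the remains of a larger response? That is a risk when dividing pools are left for a week or so, giving functional cells time to take over or knockouts time to compensate. Reports of such fading are mixed, and I would check a late sample against an earlier one. But these cells were collected on day 4, with protein already down and no dropout. The timing is sound. I will run the usual comparison against controls, confirm that fold changes agree across guides, and send the candidates, noting that some may be indirect.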